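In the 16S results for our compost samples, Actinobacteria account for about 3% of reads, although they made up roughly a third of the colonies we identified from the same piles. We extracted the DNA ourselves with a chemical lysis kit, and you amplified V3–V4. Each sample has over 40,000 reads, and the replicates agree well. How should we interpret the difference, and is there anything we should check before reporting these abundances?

Neither figure is necessarily the true abundance. Plates favour organisms that grow readily, and dormant actinobacterial spores each produce a colony, so culture probably overstates their share. However, 3% may well be too low, because chemical lysis opens their tough cells and spores poorly. Good depth and agreeing replicates cannot exclude a consistent bias.

We suggest these checks before reporting:

- Test lysis first. Split three or four samples and extract them with your current kit and a bead-beating soil kit, using about 250 mg and two or three 45-second bursts with cooling between. Include a blank and a whole-cell mock community containing an actinobacterium. Compare by resequencing or, more quickly, by qPCR of actinobacterial versus total 16S.
- Send us any 16S sequences from your isolates so we can check for primer mismatches and look for them in the reads. GC-rich templates can also amplify poorly, which a mock DNA standard would help reveal.
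- Confirm that your total includes reads labelled Actinobacteriota or Actinomycetota, as databases use different names.

If bead beating raises the share substantially, re-extract all the samples that way. If it doesn't and the controls look right, culture bias is the likely explanation. Should no compost remain, report the values as relative read abundances, stating the extraction method and that Actinobacteria may be underrepresented.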